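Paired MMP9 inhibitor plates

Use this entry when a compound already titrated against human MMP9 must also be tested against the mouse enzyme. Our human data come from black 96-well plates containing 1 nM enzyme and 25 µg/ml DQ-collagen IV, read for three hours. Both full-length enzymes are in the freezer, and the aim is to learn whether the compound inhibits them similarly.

1. Move both titrations to DQ-gelatin. Our DQ-collagen IV is human material, and although 1 nM human MMP9 digests it reproducibly, active mouse MMP9 is expected to remain at blank level, leaving nothing to inhibit.
2. Activate both proenzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride and 0.05% Brij-35, so that their treatment matches.
3. Read 25 µg/ml gelatin for 30 minutes, trying dilutions around 0.25 nM human and 1 nM mouse enzyme. Choose concentrations where rate is proportional to enzyme, so that lost signal reflects lost activity.
4. Confirm that uninhibited wells clearly exceed the blank, then calculate percent inhibition as 100 × [1 − (inhibited − blank) / (uninhibited − blank)]. Without cleavage, the denominator is only noise.
5. Include uninhibited collagen wells for both enzymes once, because published support for the mouse negative is slight. If human enzyme cuts collagen and mouse enzyme cuts only gelatin, record the mouse and collagen pairing as unsuitable at 1 nM.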